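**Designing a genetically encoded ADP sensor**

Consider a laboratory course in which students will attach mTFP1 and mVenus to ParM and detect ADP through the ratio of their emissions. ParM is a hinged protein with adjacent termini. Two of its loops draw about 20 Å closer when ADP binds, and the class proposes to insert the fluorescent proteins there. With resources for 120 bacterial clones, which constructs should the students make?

Energy transfer between fluorophores depends on orientation as well as distance, so movement alone cannot rank attachment sites. In ParM, fusion to the termini yields more screening candidates than insertion into these loops, and gives a sensor whose donor-to-acceptor ratio rises by up to about 10% in solution. Other insertion sites might still do better. The class should make 60 clones of each design with identical fluorophore pairs, and test desalted lysates with and without ADP at fixed pH. They should verify hits using purified protein and a nonbinding control, then keep the stronger design.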